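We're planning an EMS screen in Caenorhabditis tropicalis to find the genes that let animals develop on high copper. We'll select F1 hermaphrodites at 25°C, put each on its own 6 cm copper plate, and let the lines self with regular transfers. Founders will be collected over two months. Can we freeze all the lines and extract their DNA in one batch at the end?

Best answer: Your oldest lines would go through many rounds of reproduction before you had any record of them. Whatever carries a handicap gets diluted during such a wait, however important it was initially. Something similar happens after gene editing in cultured cells, where a permanent edit can grow rarer, probably because the edited cells absorbed more toxic delivery reagent and their neighbours outgrew them.

Your handicap would be genetic: a mutation that kills or sterilises its homozygotes. Batch freezing would tend to strip these from your gene list, especially in the oldest lines.

They can be causal. In C. elegans, an F1 can pass selection through two heterozygous, recessive loss-of-function mutations. When one suffices as a homozygote, selection can fix it, and its partner in an essential gene is probably bred away. Evidence is limited even there, so treat it as a possibility to check in your species.

Freeze each founder's first descendants as they appear, with a pellet for DNA. You can still extract those pellets together. Sequence them beside the parent and keep heterozygous calls, even for lines that later breed true and are rescued by one gene. Then recreate the leading allele. If one copy doesn't reproduce the founder's tolerance, cross in candidate partners and compare double with single heterozygotes at your original copper concentration.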